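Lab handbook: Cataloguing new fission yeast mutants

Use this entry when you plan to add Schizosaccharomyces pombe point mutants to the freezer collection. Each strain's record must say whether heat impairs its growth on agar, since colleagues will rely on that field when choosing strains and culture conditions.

1. Spot serial dilutions beside wild type, so that ordinary heat stress isn't mistaken for a defect.
2. Start with plates at 26, 30, 35 and 37°C. Budding yeast relying on certain full-length, plasmid-borne boi1 alleles fail at 35°C despite growing at 26°C and 37°C, so endpoints can mislead.
3. Score once wild type forms colonies. Repeat any failure confined to the middle, because that pattern is unproven for these fission yeast strains.
4. Record every temperature separately. Enter "no sensitivity detected" only when the intermediate plates also match wild type.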